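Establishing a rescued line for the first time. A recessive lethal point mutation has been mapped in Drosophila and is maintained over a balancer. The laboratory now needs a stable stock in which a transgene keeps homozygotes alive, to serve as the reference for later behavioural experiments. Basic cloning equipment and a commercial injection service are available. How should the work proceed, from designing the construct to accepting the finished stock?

Use a genomic rescue construct at a defined attP site, since native regulation gives the best chance of normal behaviour. Allow four to six months, plus backcrossing.

1. Design an untagged fragment covering the gene, its introns and UTRs, with roughly 2 to 5 kb upstream and 1 kb downstream, avoiding intact neighbouring genes. If FlyBase shows that the same transcript encodes a second protein, however, keep both coding sequences intact in their natural arrangement. A point mutation in one can sometimes lower both proteins, so restoring only one may leave flies alive but impaired. For a large gene, use a P[acman] BAC. Reserve GAL4/UAS for tissue-specific questions.
2. Clone into a mini-white attB vector such as pattB, and sequence the whole plasmid.
3. Order phiC31 injection of about 200 embryos, choosing a site on a different chromosome from the mutation, such as attP2 on the third or attP40 on the second. Homozygous attP40 can have neuronal phenotypes of its own.
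4. Cross survivors to white-eyed flies, recover two or three transformants, balance them and confirm integration by PCR.
5. Backcross the mutation and transgene separately into your behavioural control background for at least five generations, through females, following the mutation by genotyping.
6. Combine them, intercross and count a few hundred offspring. For an autosomal mutation with every fly carrying the transgene, full rescue gives about one third non-balancer adults. A parallel cross without the transgene should give none.
7. Found the stock from rescued homozygotes, keeping the balanced stock as a backup.

If rescue fails, test the mutation over a deficiency with the transgene present. Survival points to a second lethal on the mutant chromosome, which needs recombining away. Continued lethality suggests missing regulatory sequence or the wrong gene, so try a BAC and revisit the mapping.

Accept the stock once sequencing confirms homozygosity at the native locus (use one primer outside the rescue fragment), it breeds without balancers for three generations, and development, fertility and locomotion resemble controls. For behaviour, compare it with wild-type flies carrying the same transgene dose, which also matches mini-white and the landing site.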